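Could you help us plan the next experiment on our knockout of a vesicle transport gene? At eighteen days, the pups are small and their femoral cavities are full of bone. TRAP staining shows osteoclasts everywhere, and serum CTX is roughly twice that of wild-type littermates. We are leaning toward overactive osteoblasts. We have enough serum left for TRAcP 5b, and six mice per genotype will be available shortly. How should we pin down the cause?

Test resorption first. Barely working osteoclasts can accompany CTX that high, and your knockout may impair TRAP secretion, making TRAcP 5b an unsafe denominator.

Since the cavities are filled, harvest spleens from both genotypes before three weeks. Culture one million splenocytes per well on bone slices in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL. Calculate resorbed area per osteoclast for each mouse. If osteoclasts develop but the knockout/wild-type confidence interval stays below a margin prespecified from control variability, conclude that resorption has failed. Repeat this for any further line.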